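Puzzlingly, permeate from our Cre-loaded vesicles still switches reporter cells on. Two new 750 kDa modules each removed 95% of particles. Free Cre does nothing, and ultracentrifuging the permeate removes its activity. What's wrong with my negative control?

Your permeate most likely still contains active vesicles. Removing 95% leaves 5%, and because a little delivered Cre switches a cell permanently, that can be plenty. Inactive free Cre and activity that disappears on ultracentrifugation both fit. Two new modules behaving alike suggests small vesicles passing through the larger pores of a nominal 750 kDa membrane, so a third is unlikely to help.

To check, titrate feed and permeate side by side and plot switching against particles added. Overlapping curves mean ordinary passage explains it. If permeate is more potent per particle, you may be enriching small active vesicles that your counter misses. Also resuspend the ultracentrifuge pellet and test it, since recovering the activity there confirms a sedimentable carrier.

For the next experiment, use ultracentrifuged permeate as your negative control, leaving the bottom layer undisturbed. For larger volumes, pass permeate through a 100 kDa membrane and confirm that it is inactive at your highest dose, bearing in mind that this also removes some soluble proteins. A 100 or 300 kDa module for the main process should reduce the leakage too.

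Match doses by equivalent starting volume, include vesicles from cells lacking Cre to establish background switching, and describe the 750 kDa permeate as vesicle-depleted.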